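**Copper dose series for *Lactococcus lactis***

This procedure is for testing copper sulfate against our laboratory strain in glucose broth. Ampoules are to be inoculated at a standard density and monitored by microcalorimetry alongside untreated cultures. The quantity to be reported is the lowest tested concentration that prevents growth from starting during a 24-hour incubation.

1. Use early growth as the readout. Initial rates can overlook late suppression in cultures that do grow, but a culture blocked from the outset has no later phase.
2. Prepare triplicate doses and vehicle controls from one inoculum, so starting conditions match.
3. Subtract cell-free copper blanks, because chemical reactions can also release heat.
4. Watch for an exponential rise throughout the 24 hours, so delayed growth is counted.
5. Confirm that controls grew, then report the lowest concentration at which no replicate shows a rise.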